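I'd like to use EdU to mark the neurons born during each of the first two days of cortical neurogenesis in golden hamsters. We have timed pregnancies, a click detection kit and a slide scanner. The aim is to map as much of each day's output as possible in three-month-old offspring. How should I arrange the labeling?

Covering a long interval with a short-lived marker means dosing repeatedly, and your subjects must then outlive the dosing by months. In that position, tightening the intervals can sacrifice the cohort for a modest gain in completeness.

For you, the risk is losing pups around birth. It is unconfirmed in hamsters, but ICR mice given 15 mg/kg every four hours lose about 40% of pups after treatment at E10.5–E11.5, and almost all after E11.5–E12.5. The reason is unknown.

Let survival determine the spacing, separately for each day. Assign the two 24-hour windows to different dams, and pilot four intraperitoneal injections of 15 mg/kg, six hours apart. In those mice, this gives viable pups in the later window and about five times single-pulse labeling. Follow your litters through nursing, giving fewer, more widely spaced injections if losses are heavy. Then measure your own coverage against a single-injection control at birth.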